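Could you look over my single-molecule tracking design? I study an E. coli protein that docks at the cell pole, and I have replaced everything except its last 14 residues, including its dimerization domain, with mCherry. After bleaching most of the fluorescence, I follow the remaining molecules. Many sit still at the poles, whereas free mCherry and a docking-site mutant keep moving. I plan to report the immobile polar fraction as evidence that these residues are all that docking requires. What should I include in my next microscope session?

That report could credit the peptide alone with docking that needs two copies held together. mCherry appears to self-associate weakly, so it may substitute for your deleted domain. Bleached molecules remain available as partners, and both controls would stay mobile either way. The direct evidence is limited to one peptide, so check yours.

1. Make three superfolder GFP fusions with identical linkers and orientation: monomeric V206K, dimerizing V206A and dimerizing N149Y. This is the decisive comparison.
2. Include each free tag, plus the full-length protein tagged with V206K to confirm unaided docking.
3. Verify intact proteins and similar total concentrations by blot, since visible spot counts omit bleached molecules.
4. Measure the immobile polar fraction with identical settings in three cultures each.

If the monomeric fusion docks, no added dimerizer is required. If only the dimerizing fusions dock while free tags stay mobile, report "sufficient when dimerized" and try rescuing the monomer with a leucine zipper. If docking occurs only with mCherry, report tag dependence of unknown cause. None of these outcomes establishes the native protein's oligomeric state.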